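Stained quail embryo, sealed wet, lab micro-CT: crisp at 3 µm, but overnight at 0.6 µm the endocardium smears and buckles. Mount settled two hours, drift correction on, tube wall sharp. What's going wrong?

Most likely radiant heat is deforming the tissue, since at 0.6 µm it typically sits close to the source all night. A sharp tube wall largely clears scanner drift. Settling doesn't remove the heat, and drift correction can't undo deformation. The endocardium is a thin sheet on watery cardiac jelly, so slight shrinkage or sagging moves it several voxels.

Wrap the tube in a few snug layers of reflective Mylar, which reflects heat while absorbing few X-rays, and check clearance through a full rotation. How much this helps is uncertain, so scan a spare wrapped, then unwrapped.

My next suspect is incomplete equilibration with the scanning liquid, especially if you went from stain into fresh water or ethanol. Give the embryo a day or two in the final liquid. If you use iodine, buffer it, since Lugol's acidifies and shrinks tissue.

Then comes poor support. Embed in just-melted cocoa butter, which prevents drying and gives a smooth background even at this resolution, or, for an aqueous sample, 1% low-melting agarose. Settle it overnight, and allow an hour with the beam on before acquiring. Degas any liquid too, because a growing bubble can push tissue aside.

To tell these apart, compare the first and last projections at the same angle, or run quick 3 µm scans before and after. A smaller heart or thinner jelly suggests shrinkage, displacement suggests sagging, and bubbles should be obvious.

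Next time, collect several complete scans of an hour or two, then register and average those that agree. Try 1 to 1.5 µm voxels, farther from the source, if that resolves enough. If the endocardium still moves, embed in paraffin or resin, which costs some shrinkage but supports the heart from inside.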